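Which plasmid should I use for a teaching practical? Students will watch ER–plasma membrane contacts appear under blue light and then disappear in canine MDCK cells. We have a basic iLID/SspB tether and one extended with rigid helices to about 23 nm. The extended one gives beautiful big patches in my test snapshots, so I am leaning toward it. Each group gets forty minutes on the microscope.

Use the basic tether if students need to see contacts disappear. The long rigid spacer that gives you big patches also makes them form faster, dissolve more slowly and plateau further above baseline. You might expect the short tether to cling longer by keeping its partners concentrated, but the order runs the other way.

Rehearse with both at equal expression and illumination, since the size of the difference in your cells is uncertain. Track contact area under non-activating light until it flattens, and give the next group fresh cells unless it regains baseline.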